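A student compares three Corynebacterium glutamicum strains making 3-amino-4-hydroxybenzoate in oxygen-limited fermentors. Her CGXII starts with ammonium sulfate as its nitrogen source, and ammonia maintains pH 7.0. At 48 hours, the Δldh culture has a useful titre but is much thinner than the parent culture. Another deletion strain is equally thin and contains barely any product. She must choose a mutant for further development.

**Which mutant should she shortlist?** She should keep Δldh, ranking by titre divided by dry biomass while checking absolute titre. Ranking by growth could discard her best producer.

**Does its poor growth prove an unavoidable redox defect?** No. Her medium lacks urea, which can restore growth to about the parent's level. Evidence is limited, so she should replicate parent and mutant with and without 5 g/L filter-sterilised urea.

**What settles the final choice?** If growth recovers, she should compare both in urea-containing fed-batch on titre, yield and volumetric productivity.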